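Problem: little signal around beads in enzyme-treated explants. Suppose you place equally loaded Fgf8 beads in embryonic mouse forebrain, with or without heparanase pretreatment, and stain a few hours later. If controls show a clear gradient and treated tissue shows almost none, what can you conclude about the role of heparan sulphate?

Blaming the tissue alone would overlook a weakened source. After heparanase, Fgf8 beads in this tissue drop to roughly half their signal by four hours, while untreated beads keep theirs. A late image also misses that the treated gradient exceeds control at one hour.

Remove the masks and quantify a narrow band along each bead's outer edge, minus background. Use sections stained together and photographed at a single exposure without saturation. A group difference exceeding the variation among explants signals unequal sources. Then repeat with separate explants fixed at one, two and four hours, handling both groups side by side. Credit the tissue with a difference only where the beads agree.

Is that sure to work? For Fgf8 in this preparation, you can rely on the schedule: beads match at one and two hours, and you need both because the profile difference reverses between them. It will not recover the four-hour comparison, where source and tissue effects stay entangled. Report that endpoint as depleted and interpret the earlier pair.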